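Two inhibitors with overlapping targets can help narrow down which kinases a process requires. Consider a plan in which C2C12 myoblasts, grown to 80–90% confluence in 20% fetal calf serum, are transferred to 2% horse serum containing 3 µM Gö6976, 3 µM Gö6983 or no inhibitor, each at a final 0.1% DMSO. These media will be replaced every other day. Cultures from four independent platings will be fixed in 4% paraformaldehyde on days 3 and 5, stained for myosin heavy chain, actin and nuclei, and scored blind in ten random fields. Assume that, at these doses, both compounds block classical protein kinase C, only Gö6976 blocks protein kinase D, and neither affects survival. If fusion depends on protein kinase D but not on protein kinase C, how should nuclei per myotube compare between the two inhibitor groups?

Let's put the three groups on the board. With vehicle, both kinases work. With Gö6983, we lose classical protein kinase C but keep protein kinase D. With Gö6976, we lose both. So the comparison between inhibitors asks what happens when we also remove protein kinase D.

Does our material suit the readout? Counting nuclei per myotube was devised for adherent muscle cultures. It relies on cells that fuse within days, stay attached, express myosin heavy chain and lie flat enough for us to assign nuclei to them. Near-confluent C2C12 cells in 2% horse serum have all these properties, and the actin stain helps us distinguish touching cells from fused ones. Inhibitor pairs are often characterised in brief treatments, so we might wonder about potency between feeds, but we are given effective inhibition, and some fading would only narrow the gap.

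Could five days of DMSO itself alter differentiation? It can suppress myogenesis, but mainly at roughly 1–2%, ten or more times our dose. All three groups also receive the same 0.1% on the same schedule. To mislead us, the solvent would have to nearly abolish fusion everywhere or interact strongly with just one compound. Neither is likely at this concentration, and the vehicle cultures will show us how much fusion is available to inhibit.

We should therefore expect fewer nuclei per myotube with Gö6976 than with Gö6983, which should resemble the vehicle control. The Gö6976 cultures should contain smaller myotubes and more unfused cells, with the gap probably emerging by day 3 and clearer by day 5, as the other cultures continue to fuse.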